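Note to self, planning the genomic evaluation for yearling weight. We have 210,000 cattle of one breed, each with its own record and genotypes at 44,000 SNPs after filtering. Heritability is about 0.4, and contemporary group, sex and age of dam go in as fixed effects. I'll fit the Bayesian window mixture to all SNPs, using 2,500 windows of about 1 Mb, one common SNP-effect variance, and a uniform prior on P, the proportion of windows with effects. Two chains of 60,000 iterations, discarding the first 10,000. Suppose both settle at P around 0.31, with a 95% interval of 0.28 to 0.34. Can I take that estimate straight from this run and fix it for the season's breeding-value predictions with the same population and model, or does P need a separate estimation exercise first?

The usual worry with P is that the data cannot distinguish many small effects from fewer large ones, leaving it to trade off against the SNP-effect variance. Here, 0.31 means about 775 active windows, each explaining on average 0.4/775, or 0.05%, of phenotypic variance. With 210,000 records and a residual fraction of 0.6, that gives a signal of roughly 180 on a chi-squared scale, against about 18 from noise for a window's 18 or so SNPs. Relatedness, fixed effects and linkage between neighboring windows reduce that advantage, but it would have to shrink more than tenfold for a typical window to become hard to detect. The uniform prior should have little influence.

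Is the interval suspiciously tight, as it might be with stuck chains? Even if you knew every window's status, 2,500 windows would leave a standard deviation of about 0.009, giving a 95% interval of plus or minus 0.018. Yours is plus or minus 0.03, which sensibly allows for uncertain membership. Two chains agreeing over 50,000 retained iterations each also argue against a mixing problem.

Linkage and the common variance do mean that P need not equal the true fraction of the genome containing causal variants. That would matter if you interpreted it biologically or transferred it to another breed, panel or window size. You are keeping the population and model, so this is the value your predictions need.

Nor is using the same records a real objection. Estimating P jointly with the effects is ordinary hierarchical inference, and fixing it only discards uncertainty of about 10% either way. At the interval's ends, the prior odds of inclusion change by about 15%, which mainly moves borderline windows that contribute little to breeding values. A separate exercise would either repeat this information or use less of it.

Take 0.31 from this run and fix it for the season. I am confident that no separate estimation is needed.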